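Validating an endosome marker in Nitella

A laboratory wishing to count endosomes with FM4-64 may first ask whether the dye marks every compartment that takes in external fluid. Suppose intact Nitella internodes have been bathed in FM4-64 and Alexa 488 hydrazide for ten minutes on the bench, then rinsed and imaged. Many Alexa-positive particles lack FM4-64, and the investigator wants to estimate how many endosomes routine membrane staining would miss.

These images may exaggerate the shortfall. Dyes added together need not reach the plasma membrane together, because a wall can retain them according to charge and size. Vesicles formed in the interval look single-labelled. The remedy is to load both dyes together on ice, which reversibly halts endocytosis while diffusion continues. The following conditions come from Chara, so establish the loading time and confirm cold recovery in Nitella.

1. At least a day beforehand, clear a window of chloroplasts by exposing a patch about 200 by 150 µm to intense blue light for three minutes.
2. Chill the cells in artificial fresh water for ten minutes.
3. Incubate for 45 minutes on ice in 2 mM Alexa 488 hydrazide with 10 µM FM4-64. This is the decisive step, and both dyes must be present throughout. Much less Alexa is hard to detect, while much more raises wall background.
4. Wash in ice-cold dye-free medium, initially for ten minutes. Image one cell immediately. Its wall may glow, but its cytoplasm should have no puncta.
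5. Chase at room temperature for about 40 minutes, giving warm-loaded controls the same chase.
6. Image through the window, scanning fast enough to keep streaming particles aligned between channels.
7. For each cell, divide double-labelled puncta by all Alexa-positive puncta. Report Pearson's coefficient separately, as it can be modest even when nearly all of them contain both dyes.

If cold loading removes most of the mismatch, staining or detection was probably responsible. If it does not, lengthen loading until overlap levels off and examine detection limits before proposing distinct compartments. Shorter pulses are unlikely to help, since the first vesicles form before loading and washing are finished.

The evidence for wall retention is thin, and the two treatments differ in duration as well as temperature. Some true sorting remains possible.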